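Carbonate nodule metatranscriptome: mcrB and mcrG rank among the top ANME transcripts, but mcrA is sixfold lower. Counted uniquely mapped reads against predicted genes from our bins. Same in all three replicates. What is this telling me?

Most likely it's a counting artifact, since these genes are usually cotranscribed. Check in this order:

1. Similar mcrA copies within or between bins may make reads map ambiguously, so your filter discards them. Recount with multimappers retained, or use Salmon, and sum across copies. If the gap closes, report that total.
2. The mcrA gene may be truncated, or the expressed copy missing from your bins. Expect about 1.7 kb, normalize for length, and look for contigs ending after mcrG. In ANME-1, a lone 1.4 kb mcrA between XerC/XerD-type integrases may be a second copy, so search the raw DNA after mcrG for an uncalled piece of the operon copy. A translated read search against McrA, McrB and McrG references bypasses the bins.
3. If the gap survives both checks, inspect coverage along the operon. A decline or step suggests degradation, processing or early termination, which you can confirm by RT-qPCR.

High mcrB and mcrG still support active ANME mcr expression.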